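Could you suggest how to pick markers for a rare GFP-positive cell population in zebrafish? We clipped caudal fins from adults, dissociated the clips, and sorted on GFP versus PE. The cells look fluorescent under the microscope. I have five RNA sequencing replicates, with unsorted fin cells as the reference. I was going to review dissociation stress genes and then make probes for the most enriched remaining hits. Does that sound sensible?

Yes, go ahead and work from the top. Such rankings can mislead when whole larvae are dissociated, because digestive cells may share the gate and their abundant enzyme transcripts can outrank real markers. Your starting material was clipped fin, so pancreas and gut never entered the suspension. Rank consistently enriched genes by fold change, review the stress-associated ones, and check that any known markers behave as expected. Then confirm your best candidates by in situ hybridization on fin tissue. You do not need additional controls for digestive cells.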